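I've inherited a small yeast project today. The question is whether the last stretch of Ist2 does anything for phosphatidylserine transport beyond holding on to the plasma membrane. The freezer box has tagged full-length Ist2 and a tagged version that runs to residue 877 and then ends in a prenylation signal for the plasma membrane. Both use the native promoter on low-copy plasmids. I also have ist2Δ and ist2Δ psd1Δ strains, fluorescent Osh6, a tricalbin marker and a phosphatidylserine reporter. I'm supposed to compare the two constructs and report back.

Seeing residue 877 makes me stop for a moment. When Ist2 simply ends there, its long disordered linker is held only at the ER, and the protein tends to mislocalize and look aggregated. A transport defect could then just mean that little usable protein remains. If I wanted Osh6 on the general ER, I would need another design, perhaps the untested one of grafting residues 704–761 onto an ER resident.

But this construct ends in a prenylation signal. Its linker is attached at both ends, and keeping the tether intact suits the question I've been given. I can run the straightforward comparison with what's in the box.

First, I'll put each plasmid and an empty vector into ist2Δ cells, where no endogenous Ist2 can hide a defect by dimerizing with my protein. I'll keep several transformants of each.

Second, I'll image them at matched settings with the tricalbin marker. I expect overlapping peripheral patches for both proteins. Experience with altered tethers is mixed between labs, so I'll confirm that pattern in our strain.

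Third, I'll measure cortical Osh6 relative to cytosolic Osh6. Some is always cytosolic, so I'll add a binding-site mutant to define the unrecruited level.

Fourth, I'll follow the phosphatidylserine reporter in each strain, because recruiting a transporter doesn't prove that lipid is moving.

Fifth, I'll spot serial dilutions of the ist2Δ psd1Δ transformants on plates with and without ethanolamine. The supplemented plates show that the cells are viable, and the others test rescue.

If the prenylated version matches full-length Ist2 throughout, I'll report that a different anchor can stand in for the native end in these assays. If it localizes and recruits normally but transports poorly, I'll have reason to investigate a further role for that end.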